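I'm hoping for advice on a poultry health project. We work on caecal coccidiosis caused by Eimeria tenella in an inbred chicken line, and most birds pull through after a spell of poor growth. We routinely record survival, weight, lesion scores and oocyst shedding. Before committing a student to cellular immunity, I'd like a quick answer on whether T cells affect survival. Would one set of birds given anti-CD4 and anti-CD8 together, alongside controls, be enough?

A negative result from that design would leave your question open. T cell subsets can harm tissue and limit each other's activity, so half a response is sometimes worse than none.

Start with four groups, balanced across pens: control antibody, anti-CD4, anti-CD8 and both. Choose bird numbers to detect the smallest important effect of a single depletion. In a few extra birds, confirm that caecal tissue loses the targeted cells and retains the others.

Test each treatment's survival against control by log-rank at 0.05/3, and make corrected comparisons between the combined and single treatments. If a single depletion looks worse, repeat it and examine lesions alongside parasite burden.

Sustain depletion through convalescence, weigh every day and follow shedding until after controls have cleared. Those late counts cover survivors only, but slow clearance or growth would give your student a project even with unchanged survival. Drop the idea only when confidence intervals rule out useful effects for all three treatments.

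The mouse evidence for this reversal is mixed and may not extend to chickens, so check it by comparing survival, growth and clearance across your four groups.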